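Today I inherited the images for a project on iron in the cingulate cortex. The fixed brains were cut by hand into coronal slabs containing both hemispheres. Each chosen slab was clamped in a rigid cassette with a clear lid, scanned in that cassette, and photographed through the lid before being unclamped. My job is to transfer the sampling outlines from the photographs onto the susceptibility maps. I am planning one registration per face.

What could make one registration inadequate? If the MRI showed the brain before dissection, the hemispheres might have slid front to back afterward while the fissure opened or closed. I would then consider fitting each under its own mask and blending the transformations, particularly for cingulate samples.

These slabs, though, were scanned after cutting and stayed clamped for the photograph. Whatever the knife displaced is displaced identically in both images. Separate hemisphere fits would add parameters with no movement to explain, so my plan stands.

I'll convert each photograph to grayscale at the scan's resolution and align it to the slab's visible face in the magnitude image, using one mask and a cost that tolerates different contrasts, such as MIND. I'll start rigidly, add an affine correction, and allow gentle curvature only if the face needs it.

Next I'll look at the gray-white overlay on both sides and across the callosum, and measure error at a few vessels left out of the fitting. If those agree, I can transfer the outlines.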